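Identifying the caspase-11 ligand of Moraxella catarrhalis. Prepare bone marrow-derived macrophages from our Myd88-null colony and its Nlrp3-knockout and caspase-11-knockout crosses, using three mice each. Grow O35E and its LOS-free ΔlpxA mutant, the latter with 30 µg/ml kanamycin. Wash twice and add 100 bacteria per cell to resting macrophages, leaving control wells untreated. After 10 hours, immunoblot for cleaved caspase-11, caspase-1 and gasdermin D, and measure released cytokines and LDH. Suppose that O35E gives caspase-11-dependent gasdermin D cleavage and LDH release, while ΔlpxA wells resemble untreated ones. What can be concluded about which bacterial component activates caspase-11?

Resting macrophages need priming to express ample caspase-11. Without MyD88, O35E can still prime through LOS, TLR4, TRIF and type I interferon. The mutant lacks that stimulus, and its lipoproteins cannot compensate because TLR2 requires MyD88. It therefore probably primes poorly and could appear inactive even if it carried an activating ligand.

Prime all wells with interferon or poly(I:C), confirm comparable pro-caspase-11 and bacterial uptake, and repeat. Also transfect purified LOS into primed cells with and without caspase-11.

As it stands, the result shows that the response requires LOS in these cells. LOS is the likely ligand, but this experiment cannot separate that role from priming.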